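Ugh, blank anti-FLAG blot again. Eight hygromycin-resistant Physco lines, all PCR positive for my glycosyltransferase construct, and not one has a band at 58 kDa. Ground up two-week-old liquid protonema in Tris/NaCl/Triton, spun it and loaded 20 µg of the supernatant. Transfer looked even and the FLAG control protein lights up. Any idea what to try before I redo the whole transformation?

My best bet is that you're losing the protein in the pellet or loading too little to see it. Many glycosyltransferases are low-abundance Golgi membrane proteins, and Triton doesn't always extract them well. Your control shows that detection works, so check the extraction before retransforming.

Blot some tissue dry five to seven days after blending, grind it frozen, and extract directly into sample buffer with 2% SDS, 50 to 100 mM DTT and protease inhibitors. Warm half at 37 °C for 30 minutes and half at 70 °C for 10 minutes, since boiling can aggregate membrane proteins. Run these beside your usual supernatant, its resuspended pellet and wild type. If they're blank, enrich with anti-FLAG beads or a microsome preparation at 100,000 g for an hour.

Meanwhile, run RT-PCR on all eight lines with a no-RT control, because resistance and genomic PCR don't prove expression. No transcript points to the promoter, an incomplete cassette or silencing.

If the transcript is there, check the plasmid sequence for a frameshift or a stop codon before a C-terminal FLAG, and consider whether processing could remove the tag. Eight identical failures suggest a shared cause, so I'd only retransform with a changed construct, probably with 3xFLAG or GFP, after testing it transiently in protoplasts.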